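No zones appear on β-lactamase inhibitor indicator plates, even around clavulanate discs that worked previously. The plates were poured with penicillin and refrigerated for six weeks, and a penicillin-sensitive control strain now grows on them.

The penicillin has almost certainly degraded. It hydrolyses in agar even in the fridge, and growth of the sensitive strain shows that too little remains for clavulanate to protect.

1. Make fresh penicillin G stock, filter-sterilise it and freeze single-use aliquots.
2. Add it to agar cooled to 45 to 50 °C, and use the plates that day or within a few days refrigerated.
3. Check that the sensitive strain fails to grow, the indicator forms a lawn and a clavulanate disc gives a zone.

If the sensitive strain still grows, replace the penicillin powder. If it is inhibited but zones don't return, replace the discs, as clavulanate is also unstable. Repeat any samples scored negative on the old plates.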